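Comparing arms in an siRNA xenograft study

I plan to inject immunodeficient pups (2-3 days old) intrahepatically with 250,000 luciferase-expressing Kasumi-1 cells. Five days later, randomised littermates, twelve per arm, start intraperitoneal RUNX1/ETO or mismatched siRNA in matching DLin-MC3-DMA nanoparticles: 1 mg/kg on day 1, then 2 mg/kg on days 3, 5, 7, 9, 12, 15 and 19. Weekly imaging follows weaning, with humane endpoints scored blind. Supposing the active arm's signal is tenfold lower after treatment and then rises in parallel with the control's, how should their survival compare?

Let's draw log signal against time, with two parallel lines one decade apart. Reading survival from them borrows assumptions from adult xenografts: the hosts tolerate dosing, light tracks viable burden, and animals reach their endpoint at similar burdens. We need to see whether those hold in pups.

Eight injections in unweaned animals could slow growth through handling or lipid toxicity. To confound the comparison, though, that would have to affect one arm much more, or remove many pups before leukaemia develops. Our randomised littermates receive the same handling, lipid and RNA dose, and 1 to 2 mg/kg is moderate for MC3 particles. Any stunting should be modest and shared, and routine weights will show it.

Next, growing bodies absorb more light, and Kasumi-1 cells can form local masses as well as disseminated disease, so photons and illness won't correspond perfectly. But we are comparing animals of the same age, inoculated at the same site. Differences in size or tumour position should add scatter, and are unlikely to create a sustained tenfold gap.

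Now we read the horizontal distance between our lines. Tenfold is about 3.3 doublings, and equal slopes tell us that the surviving cells regrow at the control rate. The treated animals therefore keep the time they gained without gaining more.

We should expect the active arm to survive longer, with its curve shifted by about 3.3 times the doubling time measured by imaging. As rough illustrations, doubling every four days gives about 13 extra days, and doubling weekly gives about 23. The treated mice should still reach leukaemic endpoints, so we are predicting a delay without cure. The design can stand, with follow-up long enough to capture those later endpoints.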